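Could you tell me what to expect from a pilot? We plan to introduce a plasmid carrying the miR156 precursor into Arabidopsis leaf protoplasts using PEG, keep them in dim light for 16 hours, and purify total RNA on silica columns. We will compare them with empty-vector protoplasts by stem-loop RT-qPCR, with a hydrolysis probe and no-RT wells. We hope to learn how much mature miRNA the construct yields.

Expect a rise, and probably quiet no-RT wells, but don't yet treat the rise as yield. You are putting in many copies of the very sequence you intend to detect, in a different chemical form. If purification lets some through, the detector may not tell input from output. Leaving out an enzyme won't reveal the confusion if that enzyme acts on both.

Your input is plasmid, and columns for total RNA let DNA through. I therefore suspect that the construct will look more productive than it is. The evidence comes from a few assays in transiently transfected cells, so I can't give you a size for miR156 in protoplasts.

What is known is that DNA encoding a precursor can register in stem-loop assays, probe included. It does so mainly after reverse transcription, probably because the enzyme copies DNA too, which is why a blank no-RT well cannot clear your samples.

Give your RNA an hour at 37°C with RNase-free DNase I, using 4 units per 5 µg, and inactivate for 10 minutes at 75°C. Reverse transcribe it beside a mock-treated portion. If DNA contributes, digestion should delay the target's Ct relative to your reference. Also take pure plasmid through the procedure with and without DNase, to see whether your assay detects it and whether digestion removes it.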